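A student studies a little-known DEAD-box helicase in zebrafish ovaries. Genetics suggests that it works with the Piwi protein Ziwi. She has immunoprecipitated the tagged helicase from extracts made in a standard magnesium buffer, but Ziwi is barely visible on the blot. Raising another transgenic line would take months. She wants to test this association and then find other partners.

**1. Should she spend those months making an ATPase-dead line?**

She should first work with her full-length wild-type line. These helicases let go during ATP turnover, which makes the motif II E→Q mutation that traps Vasa complexes attractive. Yet the same change can weaken partner binding in another helicase, possibly by altering its conformation. Even a mutant that stops hydrolysis and clamps RNA need not hold proteins. How often this happens is unknown, so a mutant earns its place only by recovering more partner than wild type.

**2. How can she preserve complexes with the fish she has?**

She can let them assemble normally and try to stall them at lysis by removing the magnesium that hydrolysis requires. She should homogenize ovaries in 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors, adding neither magnesium nor ATP. Using beads that tolerate the reductant, she binds for an hour at 4°C and washes three times in that buffer. This is unsuitable for complexes that need divalent metals, such as ribosomes, and any activity assay will need magnesium restored.

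**3. How does she decide which samples to analyze?**

Chelation has little testing behind it, and nucleotide is required by some partners but displaces others. She should therefore compare EDTA, 5 mM magnesium acetate in its place, and magnesium plus ATP or AMP-PNP. For each, she divides the Ziwi signal by recovered helicase and looks for the best enrichment over untagged ovaries. Without a usable candidate, she could compare bait-specific silver-stained bands. To discover partners, she submits samples both with and without nucleotide for mass spectrometry. A longer list may include nonspecific proteins, so she confirms hits by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified helicase.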